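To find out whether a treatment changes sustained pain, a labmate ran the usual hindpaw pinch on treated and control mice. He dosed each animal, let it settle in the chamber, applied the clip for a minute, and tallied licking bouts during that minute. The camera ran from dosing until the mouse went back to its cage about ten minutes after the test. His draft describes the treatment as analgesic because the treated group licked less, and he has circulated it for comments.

The tally cannot yet support that conclusion. As a mouse's response grows stronger, paw shaking can crowd out licking, so worse pain could have produced the same decrease.

Fortunately, his videos contain what he needs. With group labels hidden, he should time every shaking and licking episode before the pinch, during it, and over a fixed five minutes afterward, reporting durations and bout counts. That last window should outlast control recovery, and the baseline will reveal whether dosing alone triggers either behavior.

Shaking under the clip and licking after removal deserve equal standing with his original measure. If treated mice shake longer and are still tending the paw once controls have lost interest, the draft has the direction backward. If responding is lower throughout, with no shift to shaking or jumping, analgesia is reasonable once he has shown that the mice move normally.

Crowding out is a likely explanation that remains unproven. A scatterplot of each animal's shaking and licking, read beside its bout timeline, will help him judge whether it applies here.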